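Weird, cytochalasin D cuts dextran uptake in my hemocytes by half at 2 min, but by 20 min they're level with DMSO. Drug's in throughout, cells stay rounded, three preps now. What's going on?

Most likely the drug slows both entry and exit. The 20 minute signal is uptake minus efflux, so treated cells can catch up by retaining more. That needs checking for cytochalasin D in hemocytes, and there are three possibilities to separate:

- Slower efflux offsets slower entry, or both groups fill to the same plateau. Sample at 1, 2, 5, 10 and 20 minutes, keeping total drug exposure constant, and look for controls flattening early. To test efflux, load untreated cells, then chase with or without drug, sampling densely over the first 5 minutes.
- Another uptake route compensates over time. Give a 2 minute pulse after 18 extra minutes in drug. Recovered uptake supports this, while continued inhibition favours the first explanation.
- The detector is saturating. Check for clipped pixels and lower the exposure.

I'd run the delayed pulse and the chase first. If inhibition holds, use 1 minute pulses (2 if uptake is still linear), stopped ice-cold, as your measure of entry.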